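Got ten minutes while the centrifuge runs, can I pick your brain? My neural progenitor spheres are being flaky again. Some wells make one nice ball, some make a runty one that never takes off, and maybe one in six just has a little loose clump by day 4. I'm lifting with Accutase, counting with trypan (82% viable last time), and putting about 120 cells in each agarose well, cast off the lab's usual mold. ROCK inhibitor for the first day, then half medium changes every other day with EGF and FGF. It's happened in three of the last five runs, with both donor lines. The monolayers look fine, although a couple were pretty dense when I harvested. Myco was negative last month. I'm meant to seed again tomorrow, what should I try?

Tomorrow I'd use a culture at 70 to 80% confluence and handle it as gently as you can. Dense monolayers and 82% viability make stressed starting cells my first suspect, and at 120 cells you can't afford much overnight death. Keep Accutase to about five minutes, triturate minimally, put 10 µM Y-27632 in the wash as well as the seeding medium, and aim for over 90% viability.

Uneven delivery comes next, since runts may simply have started with fewer cells. Strain at 40 µm before counting, remix every row, and spin the plate at 100 g for three minutes. Soak the agarose in medium tonight and replace it before seeding, so the gel doesn't dilute your supplements.

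Feeding can also disturb fragile aggregates. Leave the inhibitor in for 48 hours, then dilute it out with slow half changes against the wall, using fresh EGF and FGF.

Photograph about 20 wells after the spin and again at 24 hours. If the failures start sparse, it's delivery or settling, so focus from rim to floor, since demolding can leave rough walls that hold cells for days. If they start full and turn to debris, it's cell health. Failures in the same positions each run point to the mold.

As insurance, seed a few rows at 300 to 500 cells, plus some round-bottom ultra-low-attachment wells if you have them. And check whether those dense harvests were your bad runs.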